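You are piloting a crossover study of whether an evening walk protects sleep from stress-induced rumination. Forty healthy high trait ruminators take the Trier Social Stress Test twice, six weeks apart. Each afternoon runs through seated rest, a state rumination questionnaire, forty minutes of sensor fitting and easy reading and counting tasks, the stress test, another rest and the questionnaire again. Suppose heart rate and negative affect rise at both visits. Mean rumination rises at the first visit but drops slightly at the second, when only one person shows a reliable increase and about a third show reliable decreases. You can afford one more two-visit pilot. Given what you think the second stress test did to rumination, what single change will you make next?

Heart rate and negative affect rose at both visits, so the second stress test still worked as a stressor. Rumination could have habituated separately, but that would mainly pull change scores toward zero. Reliable decreases in a third of the sample suggest that many people began with substantial rumination to lose.

The questionnaire captures repetitive thought during the preceding rest, whatever prompted it. At the first visit, participants sit without knowing quite what awaits them. At the second, habitual ruminators sit unoccupied in the place where they were judged, probably replaying that performance and expecting another. Those thoughts would count toward the supposedly unstressed baseline.

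The difference score also spans two interventions. Forty minutes of sensor fitting, reading and counting is a plausible distraction, and it comes before the stress test. Rumination could start high, fall during those tasks and climb again after the test, yet finish slightly below its starting point. The present schedule would record that real increase as a decline.

Random measurement error is a poor explanation because it should produce reliable changes in both directions. A questionnaire ceiling could limit increases but would not itself produce so many decreases. Relief at finishing the last session is possible, although the rise in negative affect argues against it dominating. A new speech topic or a longer gap would target habituation, for which these results give little specific support, while leaving the distraction inside the measured interval.

I think the second test probably did raise rumination, from a lower level that was never measured. My single change is to move the baseline rest and its questionnaire to after the sensor fitting and easy tasks, immediately before the stress instructions, at both visits. I would check the absolute baseline scores across visits, since anticipation could return during the relocated rest. I am fairly sure the current score cannot isolate the effect of the test, and moderately confident that the later baseline will reveal an increase on both afternoons.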